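A few sialic acid sugars can dim a band on a protein blot. When the lipid carrier ApoE wears them, the antibody WUE-4 detects it poorly, perhaps because they cover its foothold. A treatment that adds sugars can thus appear to cut the protein's secretion.

Amyloid researchers face their own false success. Mixed with an amphipol polymer, amyloid-beta can form plenty of fibrils while the dye that tracks them stays dim, possibly because polymer coats its binding grooves. The polymer looks like an inhibitor until someone uses an electron microscope.

Both times, a loss of recognition passes for a biological effect. Now consider an experiment in malaria control.

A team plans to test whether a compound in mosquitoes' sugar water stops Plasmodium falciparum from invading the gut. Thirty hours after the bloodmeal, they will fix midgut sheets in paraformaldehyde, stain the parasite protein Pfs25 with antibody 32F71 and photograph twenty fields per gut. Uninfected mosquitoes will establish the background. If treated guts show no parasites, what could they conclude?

Success here is defined as silence from one probe, applied after chemical processing. Whenever processing can disguise the target, silence is ambiguous. The fixative stands where the sugars and polymer stood, and a useless compound could get credit for emptying the guts.

They could conclude nothing about the compound. Antibody 32F71 apparently does not recognise the invading forms, called ookinetes, after paraformaldehyde, probably because its binding site changes shape. Even heavy infections can look like the uninfected controls.

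The team needs an untreated, infected group in which parasites are demonstrably visible. To see invasion itself, they should examine complete series of 2 µm Giemsa-stained sections at 28–32 hours. To learn how many parasites got through, they can use 32F71 on unfixed whole guts at 56–62 hours, counting the young oocysts that the invaders become.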